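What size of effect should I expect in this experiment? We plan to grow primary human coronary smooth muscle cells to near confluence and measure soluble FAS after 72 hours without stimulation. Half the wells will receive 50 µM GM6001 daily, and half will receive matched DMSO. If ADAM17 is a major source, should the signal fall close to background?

Solvent effects are the usual worry, but your matched DMSO covers them. Look instead at the assumption that a drug's effect on days of steady output measures its target's share of the work. That requires effective blockade of that very reaction, and without it a large contributor can appear small.

With GM6001 and FAS in these cells, expect only a slight fall, which would lead you to underrate ADAM17. This is an empirical finding with no known explanation: the shedding depends substantially on ADAM17, yet largely survives daily GM6001 at your dose, or BB-94 at 10 µM.

Since persistent shedding can't exclude the enzyme, let stable knockdown decide. Compare two independent lentiviral shRNAs with a non-targeting control, confirm depletion as collection begins and ends, and normalize FAS to cell number. Both should give a clear reduction. Back this up by overexpressing TIMP-1, TIMP-2 and TIMP-3 individually, at doses that don't activate caspase-3, and look for inhibition by TIMP-3 alone.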